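Anyone staining plant cell walls would assume that a wash buffer suiting one antibody suits the next. Yet I read that the half-molar salt used for one antibody series can make others label faintly, probably by loosening their grip, so the target looks scarce. Anything that plentiful can turn a feeble interaction into a large effect.

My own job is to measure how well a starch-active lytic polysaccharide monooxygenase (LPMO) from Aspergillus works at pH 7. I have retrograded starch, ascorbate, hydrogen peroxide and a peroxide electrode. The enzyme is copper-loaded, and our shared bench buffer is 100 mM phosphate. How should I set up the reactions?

The bench buffer would be my abundant, unquestioned ingredient, and such ingredients can hinder what they should support. Phosphate corresponds to the salt, and a seemingly poor enzyme to the seemingly scarce target. For this enzyme, that is only a suspicion.

Unlike staining, though, one readout won't settle it. In some LPMOs, phosphate slows copper reduction about tenfold and hastens inactivation, yet slower reduction costs product only when re-reduction becomes limiting. I'll compare phosphate with MOPS at matched pH, starting with 100 µM each of ascorbate and peroxide. I'll record initial slopes, add fresh enzyme at any early plateau to test for inactivation, and lower ascorbate to 25 µM, where a widening gap would suggest limiting reduction.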